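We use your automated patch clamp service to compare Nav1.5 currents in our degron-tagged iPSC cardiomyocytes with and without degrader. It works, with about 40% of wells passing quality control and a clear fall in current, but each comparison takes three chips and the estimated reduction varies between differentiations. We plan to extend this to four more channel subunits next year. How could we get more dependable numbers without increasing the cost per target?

I'd spread the same chips over more differentiations, with treated and vehicle cells together on every chip. If the estimate varies mainly between differentiations, extra cells from one batch add little. Three chips covering three differentiations will tell you more than three covering one, and sharing a chip stops chip differences masquerading as degrader effects.

Check this with your existing data first. Calculate the treated to vehicle ratio for each chip and differentiation, then resample the wells to see how much precision you'd lose with a third as many. On a 384-well chip, 40% passing gives about 75 cells per arm, which is usually ample for a clear reduction. Smaller formats may need two chips. Analyse log current density with differentiation as the replicate, and use the observed spread to choose the number of batches, probably four to six.

Next, reduce the variation itself. Fix the cell age, degrader exposure and time from dissociation to recording, and measure remaining tagged protein in a sister well. If the current reduction tracks protein loss, optimise dosing. If it doesn't, look at cardiomyocyte purity, maturity and voltage control. Large sodium currents are underestimated when series resistance is high, which can shrink the apparent effect, so lower external sodium if needed and keep compensation constant. Compare pass rates between arms too, and avoid a minimum current filter, which discards the most strongly depleted cells.

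For the four new subunits, bank frozen cells from several differentiations, after checking that thawed cells record well. Where recording solutions are compatible, put two targets on a chip, each with its own vehicle control, and test degrader on the untagged parent once. If a subunit shows little effect, compare its vehicle current density and gating with the parent's, since a tag that already impairs the protein would affect both arms and hide its contribution. Auxiliary subunits may mainly alter gating, so include activation, inactivation and recovery protocols in the same recording.

Before committing, I'd pilot the split-chip design on Nav1.5 and confirm the plate layout and pricing with us. Include differentiation costs, since extra batches could absorb the saving on chips.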